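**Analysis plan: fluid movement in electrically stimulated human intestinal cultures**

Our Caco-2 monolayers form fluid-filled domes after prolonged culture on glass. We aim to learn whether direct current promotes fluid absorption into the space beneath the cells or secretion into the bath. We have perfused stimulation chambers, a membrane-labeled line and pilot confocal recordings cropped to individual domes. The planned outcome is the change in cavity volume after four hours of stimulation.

**Rationale.** A DC field can drive collective migration of the surrounding sheet, probably compromising dome rims. Domes may then deflate despite inward transport, and more replicates would only repeat the wrong sign. Our primary analysis will therefore use domes in regions verified to be stationary.

**Step 1.** We will measure flat monolayer velocity at 7.5 V/cm and titrate the PI3K inhibitor LY294002 until velocity along the field approaches zero. The range will bracket 25 µM, the approximate stalling dose for kidney cells. Higher doses can reverse migration. We will avoid blebbistatin because it relaxes the dome wall.

**Step 2.** We will remove silicone stencils, which can absorb the drug, preincubate for one hour and perfuse with the same concentration.

**Step 3.** Field and sham cultures will each receive inhibitor or vehicle. Recordings will cover one baseline hour, four stimulation hours and three recovery hours.

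**Step 4.** We will collect 1 µm slices at least every ten minutes, widening the view to include the surrounding monolayer. Each volume will be divided by its baseline mean.

**Step 5.** An analyst blind to volume will measure speed around each dome, set a cutoff from sham motion and apply it to all groups. Domes exceeding it will be reported separately.

**Step 6.** We will compare stationary, stimulated domes with inhibitor-treated shams across independent cultures. Greater inflation will indicate inward transport. We will also plot volume change against local speed, expecting deflation to give way to inflation as movement slows.

**Step 7.** We will test whether ouabain, bumetanide or CFTR inhibition reduces inflation. Persistent deflation will count as secretion only after movement and leaks have been excluded.

**Limits.** Support for this approach comes from one kidney line and one inhibitor, so steps 1 and 6 will check whether it transfers to Caco-2. Rim failure remains a hypothesis. Because LY294002 could affect transport, we will report direction without claiming a rate.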